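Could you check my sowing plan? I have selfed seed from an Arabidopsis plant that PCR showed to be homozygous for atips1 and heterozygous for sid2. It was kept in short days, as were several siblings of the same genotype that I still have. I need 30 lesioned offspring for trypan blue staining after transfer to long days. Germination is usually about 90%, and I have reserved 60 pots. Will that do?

First find out whether the heterozygotes form lesions, by inducing those siblings beside atips1 single mutants of the same age. Expect them to stay clean. Although sid2 is normally recessive, losing one SID2 copy prevents atips1 lesions, so your family should contain three clean plants per lesioned one. Your 60 pots would yield about 15 lesioned plants, where recessiveness predicts 45.

Plan with a lesioned fraction of p = 0.25. For about 97.5% confidence, choose N so that Np − 2√(Np(1−p)) is at least 30. That requires 165 plants, or about 185 seeds at your germination rate.

Grow single-mutant controls with the family, matching light, day length and age at transfer, since later induction gives fewer lesions. Test the counts against both 3:1 and 1:3, and genotype both classes. Lesioned plants should have two functional SID2 copies, while about two thirds of clean plants should be heterozygous.

The evidence for this dominance rests on one allele combination and may not extend to stronger induction, so the sibling check is worth doing in your own chamber.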